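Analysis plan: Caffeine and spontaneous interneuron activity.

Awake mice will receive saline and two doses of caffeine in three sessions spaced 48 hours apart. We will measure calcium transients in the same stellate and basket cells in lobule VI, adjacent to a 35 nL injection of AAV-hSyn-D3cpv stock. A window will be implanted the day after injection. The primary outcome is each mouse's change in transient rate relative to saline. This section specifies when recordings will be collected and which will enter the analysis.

We will record on days 5, 7 and 9 after injection, having given intraperitoneal 15% mannitol at 30 mL/kg 15 minutes before the virus. These cells are bright by days 3–4 but may be usable only until about day 6, or day 12 with mannitol. The conventional three-week wait would risk sampling damaged survivors.

With a conservative deadline of day 10, the latest start is 10 − (3 − 1) × 2 = day 6, leaving one spare day. Handling and injection habituation will precede surgery. Head-fixation training and mapping will take place on day 4 in mice that have recovered well.

Because support for these timings is sparse, we will first collect pilot stacks every two to three days from day 3 and reset the deadline to two to three days before the earliest beading, swelling or cell loss.

Treatment order will be counterbalanced. Stacks at each session and on day 12 will identify recordings made shortly before damage, and we will report results with and without them. Normal resting calcium will not count as evidence of health.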